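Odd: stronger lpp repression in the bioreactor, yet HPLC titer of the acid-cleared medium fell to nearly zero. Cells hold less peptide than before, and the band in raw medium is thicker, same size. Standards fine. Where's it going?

It's probably in the medium, and your acid step is discarding it. The thicker band and emptier cells suggest release has improved, but strong lpp repression also sheds outer membrane vesicles, which probably enclose the peptide and resist acid extraction. Standards, even spiked into medium, can't test this because they're free peptide.

For now, measure titer by Tricine gel densitometry. Heat unfiltered, unacidified supernatant in SDS sample buffer and run dilutions beside a purified peptide series, staying in the linear range, with a preinduction control.

Also run raw medium, acid supernatant and the neutralised pellet at equal volume equivalents.

- If it's in the pellet, try 6 M guanidine, 30 to 50% acetonitrile before the acid (dilute before injection), or ion exchange instead. These may not open vesicles, so trust HPLC only once it matches the gel on early, middle and late reactor samples.
- If it stays soluble, check for filter losses or a shifted peak, and confirm the band by mass spectrometry.

Gel titer may exceed what you can purify. Should recovery stay poor, return to intermediate repression.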